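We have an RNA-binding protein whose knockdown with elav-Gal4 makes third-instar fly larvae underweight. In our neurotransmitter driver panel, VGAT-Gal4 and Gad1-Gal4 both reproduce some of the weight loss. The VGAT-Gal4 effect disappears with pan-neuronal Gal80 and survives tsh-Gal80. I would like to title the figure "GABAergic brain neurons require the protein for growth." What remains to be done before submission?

That title needs more evidence, because your drivers could be reducing weight through different neurons. The common lines have different larval patterns, each only partly GABA-positive, and VGAT-Gal4 also labels the insulin-producing cells (IPCs), which Gad1-Gal4 misses. IPCs are growth-regulating brain neurons, so they would explain both Gal80 results equally well.

Stain reporter crosses for Ilp2 and GABA, including the age when weights first diverge, and run your knockdown with Ilp2-Gal4. Then combine VGAT-Gal4 and the RNAi with Ilp2-LexA and LexAop-Gal80 to spare the IPCs. Do this even if insulin signalling looks normal. Weigh each sex against matched controls, with and without subtraction.

Full rescue implicates IPCs, partial rescue suggests several sites, and no rescue points elsewhere. Confirm that your protein returns in the IPCs, since incomplete protection can imitate a second site. If Ilp2-Gal4 and Gad1-Gal4 each give partial effects, combine them and compare with elav-Gal4.

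For now, write "required in Gad1-Gal4-expressing cells." Saying "GABAergic" takes an intersectional experiment validated by GABA staining.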